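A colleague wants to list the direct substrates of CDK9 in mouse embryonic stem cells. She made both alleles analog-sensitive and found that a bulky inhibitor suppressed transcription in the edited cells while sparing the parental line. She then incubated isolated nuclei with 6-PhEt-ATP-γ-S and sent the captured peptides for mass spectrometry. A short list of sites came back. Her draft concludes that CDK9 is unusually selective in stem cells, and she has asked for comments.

The short list may reflect weak labeling. Her inhibitor experiment shows that the kinase can be blocked, but mapping requires it to deposit enough thiophosphate to detect. A good knock-in can fail that requirement and miss even established targets.

She should first look for a known substrate such as SPT5, and blot nuclei for thiophosphate ester after labeling and p-nitrobenzyl mesylate alkylation. Unless she finds both known targets and strong specific signal, I recommend repeating the work as follows.

Express tagged analog-sensitive CDK9 in the edited cells. Confirm the increase by immunoblot, and show that cyclin T1 precipitates with the tag, since CDK9 needs a cyclin to work. Check that labeling clearly exceeds that of the original knock-in. Then map at least two replicates, keeping sites found in all of them and in neither control (parental nuclei with analog, and overexpressing nuclei with ordinary ATP).

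Recovery may rise severalfold, although that expectation is borrowed from limited experience with CDK12. Surplus kinase can also label unnatural targets, so check candidates against phosphoproteomics of the inhibitor-treated original line.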